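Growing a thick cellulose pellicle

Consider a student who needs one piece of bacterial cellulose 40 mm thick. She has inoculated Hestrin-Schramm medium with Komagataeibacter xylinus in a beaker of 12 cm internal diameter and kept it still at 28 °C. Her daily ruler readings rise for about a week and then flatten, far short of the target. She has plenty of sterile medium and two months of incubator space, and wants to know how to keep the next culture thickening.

Anchor the first pellicle in woven stainless steel mesh fixed at the starting liquid surface, and then feed it from above. Feeding sustains growth, but gentle feeding alone does not ensure one piece. A floating pellicle gains weight until even a 1 mm addition submerges it. Another forms overhead, and as this repeats every few days, the beaker fills with unbonded sheets.

Select an aperture near 1 mm. The anchor works only if cellulose grows into the openings. Fine mesh of about 0.2 mm looks easier to peel, but the pellicle merely rests on it and can be disturbed by feeding. At 2 mm, the grip is so firm that more cellulose is lost at harvest.

Hang the sterilised mesh from the rim so that it is rigid and level, with comfortably more than 40 mm of headspace. Add inoculated medium until the meniscus sits at the mesh, and wait for a pellicle to form within it.

Then add about 1 mm of medium each day, leaving the mesh where it is:

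Daily volume (mL) = 0.1 × internal cross-sectional area (cm²).

A 12 cm beaker has an area of 113 cm² and takes about 11.3 mL. Measure thickness daily and expect a little less than 1 mm of growth, so allow roughly seven weeks. If liquid appears between layers, inspect the attachment first, and reduce the feed if medium continues to pool.

Finally, peel off the slab, wash it and cut it vertically. Bonded laminations are normal, whereas sheets that slide apart mean failure. An identically fed beaker without mesh will show what the anchor contributes.

The aperture and feed depth are working values with limited evidence behind them. With another strain, medium or temperature, try values on either side and score attachment, delamination and residue on the mesh. Expect the dried slab to be less dense than an unfed film.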